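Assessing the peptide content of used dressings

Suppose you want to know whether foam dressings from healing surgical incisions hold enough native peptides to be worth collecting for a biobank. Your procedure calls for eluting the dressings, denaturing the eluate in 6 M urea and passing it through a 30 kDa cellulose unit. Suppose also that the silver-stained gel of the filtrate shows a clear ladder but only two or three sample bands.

Re-extract with 0.05% RapiGest in the urea before rejecting the material. Take 280 µg of protein in 100 µL, add 300 µL of 8 M urea with enough RapiGest for that final concentration, incubate for 30 minutes and filter at 10,000 g. Urea on its own underrepresents the peptides of sterile acute wound fluid, on gels and by mass spectrometry. The RapiGest procedure works on dressing extracts, though its superiority there is unproven, so load the old filtrate next to the new. Judge the dressings by the new preparation.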